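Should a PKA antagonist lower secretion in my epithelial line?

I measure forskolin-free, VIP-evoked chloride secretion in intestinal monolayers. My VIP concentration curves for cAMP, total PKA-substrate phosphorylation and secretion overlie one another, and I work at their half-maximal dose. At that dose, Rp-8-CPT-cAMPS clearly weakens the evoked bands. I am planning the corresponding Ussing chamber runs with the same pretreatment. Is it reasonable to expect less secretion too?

Yes, plan for secretion to fall roughly in step with the bands, and run the experiment at your current dose.

A blot becomes a poor guide when the function has much more reserve than bulk phosphorylation does. In that case, a small pool of PKA can sustain the whole response while phosphorylation elsewhere declines. The warning sign is a functional curve that reaches its plateau at agonist concentrations where the blot is still climbing.

Your three curves coincide, so secretion shows no such spare capacity. You are also working halfway up them, where a decrease in signaling should be visible. Your straightforward prediction is the appropriate one.

Use paired monolayers with vehicle or antagonist, keep the pretreatment time the same, and record a baseline before adding VIP. Calculate fractional inhibition as 1 − (VIP-evoked current with antagonist)/(VIP-evoked current with vehicle), subtracting each monolayer's own baseline first. Treat the band intensities the same way. The two values need not be identical, so report each with its uncertainty across independent cultures.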